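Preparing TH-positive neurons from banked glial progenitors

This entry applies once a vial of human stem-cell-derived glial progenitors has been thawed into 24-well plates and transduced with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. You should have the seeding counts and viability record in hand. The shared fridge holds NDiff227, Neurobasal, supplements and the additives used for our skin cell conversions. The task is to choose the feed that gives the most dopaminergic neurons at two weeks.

1. Start 2 µg/mL doxycycline in glial medium one day after transduction, and maintain it to keep the factors expressed.
2. Change to B27/Neurobasal on day 3, because NDiff227 supports TH conversion poorly in these cells.
3. **Add no CHIR99021, SB431542, LDN193189, Noggin or valproate.** Fibroblasts benefit from chemical help, but borrowing NDiff227 with this cocktail can forfeit about nine-tenths of your TH yield. Even brief CHIR99021 treatment lowers it.
4. Supply the customary trophic support of 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP to sustain new neurons.
5. On day 14, score TH per well and among TAU-positive cells, since TAU alone hides differences between media.
6. Include Ki67 and GFAP stains, because unconverted glia continue dividing in this feed.
7. Check DDC, and test potassium-evoked dopamine release around day 21, because TH alone does not establish identity. Neither check proves maturity.
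8. For each new line, test both bases with the complete cocktail, without CHIR99021 and without any cocktail, in independent batches. The supporting evidence is limited, and the best media rank closely.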